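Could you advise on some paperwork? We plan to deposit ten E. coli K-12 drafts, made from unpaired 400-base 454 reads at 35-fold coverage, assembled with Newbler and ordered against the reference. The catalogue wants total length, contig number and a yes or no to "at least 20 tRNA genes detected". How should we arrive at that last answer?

You might fear thin data, but 35-fold is ample for these drafts. What catches my eye is a tally taken after processing that keeps some sequences better than others, which can hide things that are really there. In reptile blood surveys, primers meant for the parasite Hepatozoon can favour its relatives, so mixed infections are undercounted.

Your drafts will undercount too. Tandem arrays that break contigs tend to disappear entirely, along with most tRNAs in rRNA operons, leaving about 46 of K-12's 86 genes however deeply you sequence.

To mislead you, though, that loss would have to carry the count across your decision line. Your line is 20, and the depleted count is more than twice that. Recovering every missing gene would give the same yes. Run tRNAscan on each ordered draft as usual, compare the total with 20, and fill in the form.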